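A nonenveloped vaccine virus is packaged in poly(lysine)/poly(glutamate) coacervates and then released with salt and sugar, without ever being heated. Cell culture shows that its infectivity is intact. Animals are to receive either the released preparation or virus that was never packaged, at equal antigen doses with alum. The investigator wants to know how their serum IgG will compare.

**Which group will probably have more IgG?**

The free-virus group probably will. Intact infectivity suggests a tie, but entering cells and eliciting antibodies have different requirements. The evidence covers only one virus and polymer pair, so measure the size of any gap yourself.

**Why not expect a boost from poly(lysine)?**

Although polycations can act as adjuvants, residual chains here are more likely to interfere. They may block dominant epitopes while leaving receptor sites usable, or displace antigen from alum. Reduced antibody binding in solution would suggest the former, and reduced alum adsorption the latter. Neither is proven, and the release solution may matter too.

**How should the prediction be tested?**

Give unheated free virus in three forms: in buffer, in release solution, and in release solution plus polypeptides. Compare these with released virus at identical antigen and alum doses, and include polypeptides alone. Titrate IgG against native antigen. Divide the released group's geometric mean titer by the buffer group's, and claim preservation only if the lower confidence limit exceeds a preset margin.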